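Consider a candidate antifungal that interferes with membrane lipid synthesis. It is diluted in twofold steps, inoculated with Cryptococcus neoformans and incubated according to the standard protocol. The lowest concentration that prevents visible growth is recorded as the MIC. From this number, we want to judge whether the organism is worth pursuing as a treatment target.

An MIC reflects the cell's state during growth. Cryptococcal membranes change with CO2, so write the measurement as MIC(c), where c is the CO2 level. Standard incubation gives MIC(0.04%), whereas tissue corresponds to MIC(5%).

Define S = MIC(0.04%) / MIC(5%). Replicates in air refine only the numerator, so apparent inactivity can hide a low denominator. Existing evidence is too sparse to predict S.

It follows that we must grow otherwise identical plates in both atmospheres, each with adequately growing controls. Trust a reproducible S of at least four, and pursue the organism when MIC(5%) approaches that of a susceptible species.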